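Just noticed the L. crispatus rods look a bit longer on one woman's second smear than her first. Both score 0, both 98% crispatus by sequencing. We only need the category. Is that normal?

Yes, that's normal. L. crispatus varies from fairly short rods to long, almost filamentous ones, depending on growth phase and local conditions. Cells lying end to end can also look like one long rod, and small differences in smearing and fixation can change their appearance.

Nugent scoring counts how many of each morphotype you see per field, so a somewhat longer lactobacillus counts just the same. With both smears scoring 0 and both samples at 98% L. crispatus, your two methods agree and there's no reason to restain or resequence.

Record both visits as Nugent category 0–3 (normal), or CST I if you're using community state types, and carry on.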